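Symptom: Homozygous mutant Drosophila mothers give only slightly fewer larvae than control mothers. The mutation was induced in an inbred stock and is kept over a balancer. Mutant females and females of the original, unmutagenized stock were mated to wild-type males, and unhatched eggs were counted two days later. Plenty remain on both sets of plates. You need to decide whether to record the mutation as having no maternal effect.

Recording "no effect" could discard a real phenotype. An inbred parent can lose about half its eggs to its own defect, while mutant embryos fail for another reason. Switching to balancer sisters alone can exaggerate the effect, because they mask recessive background defects.

Remedy: Cross mutants, balancer sisters and parental females to one wild-type stock. Score 300 to 400 eggs each after 48 hours at 25°C. If the controls disagree substantially, stage the embryos.

Fix short collections about 50 and 90 minutes after laying, with at least 150 eggs per cross, and assign mitotic cycles using DAPI. Fit an ordinal logistic regression of cycle on maternal genotype and collection time. Find where parental embryos stall, such as cycle 1, remove that stage from every genotype, and refit. Report both fits and the fractions removed.

A maternal effect is supported if the controls now agree and the mutant differs from both. Defects sharing a stage require outcrossing or transgenic rescue. Evidence on parental subfertility is limited, so measure your own stock.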